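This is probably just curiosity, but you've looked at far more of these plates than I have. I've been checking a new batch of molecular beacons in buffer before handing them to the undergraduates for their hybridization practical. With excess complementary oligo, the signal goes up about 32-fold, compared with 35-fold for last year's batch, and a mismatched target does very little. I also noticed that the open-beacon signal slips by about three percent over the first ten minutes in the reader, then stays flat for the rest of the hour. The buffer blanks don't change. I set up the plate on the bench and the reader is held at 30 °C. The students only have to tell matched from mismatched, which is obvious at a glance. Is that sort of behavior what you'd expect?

Yes, that's what I'd expect, and the batch sounds fine. The difference between 32-fold and 35-fold is ordinary variation, since a small change in the dim closed-beacon background moves the ratio that much.

The early dip is most likely the plate warming from bench temperature to 30 °C. Many dyes get slightly dimmer as they warm, and ten minutes is about right for a plate to settle. Bleaching would usually continue through the hour, and the blanks have too little fluorescence to show the effect.

Go ahead and hand them out. If you want flat traces for the class, leave the plate in the reader for ten to fifteen minutes before the first read.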